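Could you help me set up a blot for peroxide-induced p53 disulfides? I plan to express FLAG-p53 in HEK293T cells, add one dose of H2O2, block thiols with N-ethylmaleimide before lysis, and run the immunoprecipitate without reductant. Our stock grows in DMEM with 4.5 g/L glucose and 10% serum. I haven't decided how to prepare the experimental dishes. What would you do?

People usually fear stray disulfides forming during lysis, but your blocking step covers that. What you have left open is how the cells live before the test, and living things bring that past with them. Pseudomonas aeruginosa, for instance, normally resists triclosan, yet after a spell in buffered saline it can form far fewer colonies on rich agar containing it. Nobody knows why.

Your cells would bring days of abundant glucose, which probably supplies the NADPH to undo disulfides as they form. Expect a monomer band with almost nothing above it, and a false impression that p53 ignores peroxide.

Grow and treat the cells in DMEM with 1 g/L glucose, 10% serum and 2 mM glutamine. On limited evidence, peroxide then gives about as much complex as the thiol oxidant diamide. Moving to PBS just for the exposure won't do it. The adaptation time isn't established, so try overnight and several days. Keep high-glucose dishes alongside, with untreated controls in both media, and include 200 µM diamide for 15 minutes as your positive control.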